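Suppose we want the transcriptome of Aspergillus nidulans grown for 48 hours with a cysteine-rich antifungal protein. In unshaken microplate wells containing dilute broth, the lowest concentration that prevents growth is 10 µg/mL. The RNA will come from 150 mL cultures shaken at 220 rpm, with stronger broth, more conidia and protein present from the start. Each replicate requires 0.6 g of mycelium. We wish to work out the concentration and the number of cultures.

Begin with what each measurement represents. Let Y(c) be the mass harvested from one flask at concentration c. To collect a mass M, we need

n = M / Y(c), rounded up.

The plate MIC marks where growth vanishes in a well. It supplies no value of Y, because aeration, mixing, volume, medium and inoculum have all changed. Choosing MIC/20 and adding spare flasks silently assumes that growth vanishes at a similar concentration in both vessels.

That assumption can fail by well over an order of magnitude. With strong shaking and dosing at inoculation, Y can be zero around MIC/60 and only about 5% of Y(0) around MIC/130, even with more nutrients and spores. When Y is zero, no n solves the equation. We must therefore measure Y, and the procedure follows.

1. Since Y depends on culture conditions, run a pilot with the final flasks, volume, shaking, broth, inoculum and 48-hour harvest.
2. Since partial growth may lie well below MIC/100, halve repeatedly from MIC/16 to about MIC/1,000, here 0.625 to roughly 0.01 µg/mL. Include an untreated flask to obtain Y(0), and extend either end until partial growth is bracketed.
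3. Since one doubling can take Y from small to zero, choose a dose whose harvest you have weighed and found both reproducibly reduced and sufficient.
4. Compute n. If Y were 0.08 g, then 0.6/0.08 = 7.5, giving eight flasks per replicate.
5. Compare Y(c)/Y(0) in the main run with its pilot value. When this ratio is very small, some expression differences may reflect delayed development.

Growing the mycelium first and treating it briefly secures the mass in advance, but measures the acute response, in which genes may move in the opposite direction.

No conversion constant emerges from this argument. The shift is unexplained and rests on a single protein and fungus, so each new pairing needs its own pilot.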